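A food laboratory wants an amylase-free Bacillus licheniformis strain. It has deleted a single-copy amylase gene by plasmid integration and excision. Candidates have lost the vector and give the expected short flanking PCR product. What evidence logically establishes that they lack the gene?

Require a negative PCR using two primers inside the deleted sequence, avoiding regions shared with paralogs. Flanking products arise from one locus, and vector tests detect only vector. A copy acquired elsewhere during construction therefore need not change either result. Internal primers amplify their segment wherever it lies, so only their result speaks for the whole genome.

A blank counts provided parental DNA amplifies, water stays blank and candidate DNA yields an unrelated product. Restreak positives, retest fresh DNA and reject persistent ones. Displaced copies are briefly documented in B. subtilis, so here this is a cheap precaution.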